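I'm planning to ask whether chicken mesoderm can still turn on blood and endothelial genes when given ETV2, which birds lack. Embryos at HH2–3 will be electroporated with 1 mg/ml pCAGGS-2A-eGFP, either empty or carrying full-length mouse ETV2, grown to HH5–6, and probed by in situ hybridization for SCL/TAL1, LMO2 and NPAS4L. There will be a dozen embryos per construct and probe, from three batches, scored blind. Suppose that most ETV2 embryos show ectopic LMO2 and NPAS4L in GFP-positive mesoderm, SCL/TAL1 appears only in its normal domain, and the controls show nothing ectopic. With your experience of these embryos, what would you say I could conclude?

The informative comparison is between GFP-positive mesoderm with and without ETV2. Empty vector controls for electroporation damage, GFP expression and probe binding to shared plasmid sequences, while the normal SCL/TAL1 domain shows that this probe works. Ectopic LMO2 and NPAS4L can therefore reasonably be attributed to ETV2.

One concern is that mouse ETV2 might fit chicken enhancers or cofactors less well than a reptilian version would. That would matter greatly if nothing responded, but the ETS DNA-binding domain is well conserved, and two induced genes show that the protein is active in these cells. Divergence could still affect SCL/TAL1 selectively, but it cannot undo the positive result.

Timing also limits the negative finding. HH2–3 to HH5–6 allows very roughly 8 to 14 hours, some of which is spent accumulating protein. That is enough for early targets, but perhaps too little for a gene needing additional factors, such as GATA proteins, to build up.

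Finally, abundant ETV2 could occupy sites normally used by chicken ETS factors such as FLI1, ERG or ETS1. This is quite plausible given their similar binding preferences. It would undermine a claim that birds preserve a specifically ETV2-dependent circuit, but the question here is only whether the tissue can respond.

The supported conclusion is that chicken mesoderm remains able to activate part of the early blood and endothelial programme in response to mouse ETV2, with ectopic LMO2 and NPAS4L but no detectable ectopic SCL/TAL1 by HH5–6. The result does not establish direct activation, since LMO2 could be induced through NPAS4L, nor does it show that the cells become blood or endothelium. SCL/TAL1 should be described as not induced under these conditions, and a reptilian construct is unnecessary for that conclusion.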